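Replacing one cysteine in the enzyme AMPK, made in E. coli, also costs it a phosphate that stabilises its drug pocket, possibly because oxidation of that cysteine drives self-phosphorylation. A working mutant can then seem unresponsive to drugs. A small, deliberate change has removed something it was expected to spare.

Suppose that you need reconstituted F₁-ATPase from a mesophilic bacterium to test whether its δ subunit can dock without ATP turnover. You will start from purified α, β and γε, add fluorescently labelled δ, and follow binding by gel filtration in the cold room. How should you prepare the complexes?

Suppressing one activity can disable others built on the same parts. Here a replacement nucleotide corresponds to the cysteine substitution, and the finished ring to the phosphate. Since δ appears to bind only complete rings, unfinished ones would make docking look dependent on turnover.

ATP substitutes are not equivalent. AMP-PNP can leave α₂β₂γε, lacking the apparently sensitive third αβ pair, where ADP and ATPγS give α₃β₃γε. Experience varies among labs, so verify each ligand.

1. Mix α, β and γε at 3:3:1 with 2 mM MgCl₂.
2. Add 2 mM ADP, ATPγS or control ATP to separate portions, and leave for an hour at 4 °C.
3. Keep nucleotide and magnesium in all later buffers.
4. Confirm the roughly 378 kDa complex by native mass spectrometry before adding δ.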